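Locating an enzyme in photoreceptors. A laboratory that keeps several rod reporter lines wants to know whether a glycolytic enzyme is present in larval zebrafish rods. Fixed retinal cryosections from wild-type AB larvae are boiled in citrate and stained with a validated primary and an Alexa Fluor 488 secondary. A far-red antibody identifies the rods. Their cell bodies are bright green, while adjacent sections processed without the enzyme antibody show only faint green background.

Check first whether the sectioned animals carry a fluorescent protein. These are wild type, so score the rods as positive, using the validated antibody and clean control in the usual way. Green rods become ambiguous in YFP lines, where the reporter can outlast boiling citrate and supply the whole signal. Laboratories differ on that survival, so anyone using such a line should image unstained sections before and after heating. This tissue contains no reporter to survive, and the enzyme can stay in the 488 channel.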